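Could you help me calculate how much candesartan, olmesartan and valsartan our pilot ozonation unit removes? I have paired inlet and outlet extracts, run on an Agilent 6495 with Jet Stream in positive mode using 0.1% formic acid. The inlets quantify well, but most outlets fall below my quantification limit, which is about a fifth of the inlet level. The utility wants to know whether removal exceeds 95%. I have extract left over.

Most sartans give roughly ten times more [M+H]+ signal on a Jet Stream source when 1 mM ammonium fluoride replaces 0.1% formic acid. That could decide your answer. Your present limit establishes only that removal exceeds 80%, and substituting half the limit adds no information. A twofold lower limit would let you demonstrate 90%, whereas a tenfold lower one could reach 98%.

1. Run replicates of a 5 ng/mL standard at 2 µL in both eluents. Flush well at the changeover and widen the acquisition windows, since retention will move.
2. Divide each drug's mean fluoride area by its mean formic acid area. The expected gain has narrow support, and some sartans may fall short.
3. Establish new limits where the weaker transition reaches a signal-to-noise ratio of 10, and check them in outlet matrix.
4. Recalibrate with fluoride and reinject both sets of extracts, correcting with labeled surrogates.
5. Calculate removal as 100 × (1 − outlet concentration / inlet concentration).

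Wherever an outlet remains unquantifiable, insert its new limit and report the removal as a lower bound.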